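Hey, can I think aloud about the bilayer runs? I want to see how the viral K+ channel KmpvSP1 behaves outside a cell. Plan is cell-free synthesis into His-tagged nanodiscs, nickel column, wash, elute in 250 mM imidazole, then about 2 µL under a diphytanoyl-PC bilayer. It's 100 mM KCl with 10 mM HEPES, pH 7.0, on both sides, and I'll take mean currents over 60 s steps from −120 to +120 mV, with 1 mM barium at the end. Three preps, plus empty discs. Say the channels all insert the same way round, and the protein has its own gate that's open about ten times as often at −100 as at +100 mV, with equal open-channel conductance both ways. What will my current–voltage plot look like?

Your mean current is the number of channels multiplied by the open probability and the single-channel current. With equal KCl on both sides and equal open conductance, the single-channel current just changes sign between −100 and +100 mV. Channel number cancels within a bilayer, provided no more insert during the run, which a repeated reference step will confirm. That leaves the gate to set the ratio.

Could voltage-dependent block by HEPES or trace divalent cations supply the asymmetry? Having them on both sides doesn't guarantee cancellation, because the two mouths of the pore differ. However, a blocker would have to remove about 90% of the current in one direction to mimic your effect. HEPES is bulky and is zwitterionic or anionic at pH 7, making it a poor candidate, and trace metals in clean salts are unlikely to do that much against 100 mM potassium. Fast block would also make the apparent open conductances unequal, contrary to your premise. The one-sided addition is the eluate, but 2 µL of 250 mM imidazole disperses to roughly 0.5 mM in a 1 mL chamber, and the empty discs bring the same amount.

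Leak doesn't cancel in the ratio, since it adds current at both polarities and makes rectification look weaker. It would need to approach the small positive-voltage current to matter, which is unlikely with a tight bilayer and several channels. Your pre-insertion baseline gives the best correction, because barium block can be incomplete at some voltages.

You should see an inwardly rectifying curve passing through about 0 mV, with a large negative current that steepens as the voltage becomes more negative and a shallow, possibly flattening positive limb. The current at −100 mV will be about ten times the size of that at +100 mV. Amplitudes will vary between bilayers, but normalised curves should agree, empty discs should stay near baseline, and barium should strongly suppress the inward current.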